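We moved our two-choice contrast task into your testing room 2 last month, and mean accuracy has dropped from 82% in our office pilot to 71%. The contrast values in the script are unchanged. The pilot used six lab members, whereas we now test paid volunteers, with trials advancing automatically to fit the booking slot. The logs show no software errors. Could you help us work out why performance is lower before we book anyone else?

My best bet is the participants, since lab members are usually more practised, but pacing and the display could also contribute. Retest two or three pilot members in the office and room 2, using both pacing modes in room 2.

1. If they score about 82% throughout, volunteer inexperience is likeliest. Add 50 to 100 practice trials with feedback, starting easy.
2. If only automatic pacing hurts, add a fixation cue, longer intervals and breaks. Check first whether your existing logs score timeouts as errors.
3. If room 2 is worse either way, compare luminance and gamma with a photometer, and match lighting and viewing distance. Identical script values can give different physical contrasts.

If volunteers still score low, set contrast individually with a three-down, one-up staircase, which targets about 79%.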